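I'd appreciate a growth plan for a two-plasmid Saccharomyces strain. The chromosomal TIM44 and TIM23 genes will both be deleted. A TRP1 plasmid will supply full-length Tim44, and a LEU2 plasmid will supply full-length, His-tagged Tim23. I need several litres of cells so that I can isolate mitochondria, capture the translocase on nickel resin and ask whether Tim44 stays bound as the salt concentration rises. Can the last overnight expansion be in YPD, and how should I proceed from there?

Yes, do the expansion in YPD. The two-plasmid strain that needs special handling is one living on overlapping halves of Tim44. There, full-length protein can reappear after a night without selection, so the cells may survive on something other than the fragments under study.

Each of your plasmids carries the only intact copy of a different essential gene. Tim44 cannot replace Tim23, and Tim23 cannot replace Tim44, so growing cells have to retain both genes. Full-length proteins are also exactly what you intend to study. The usual procedure applies.

1. Streak the strain from its frozen stock on your normal maintenance plates, and pick a fresh colony into a starter culture.

2. Dilute the starter into YPD in well-aerated flasks at 30°C. Choose the inoculum from the strain's doubling time so that it reaches your usual harvest density in the morning. Grow a strain with untagged Tim23 alongside it to measure background binding to the resin.

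3. Collect and wash the cells, make spheroplasts, homogenise them and isolate mitochondria by differential centrifugation. Keep everything cold from homogenisation onwards.

4. Measure the protein concentration. If you are not continuing that day, snap-freeze single-use aliquots in an isotonic buffer.

5. Solubilise equal amounts of mitochondria in a mild detergent such as digitonin, clear the lysate and bind it to nickel resin. Save a sample of the input.

6. Divide the resin equally and wash each portion at a different salt concentration, keeping the detergent, wash volume and time constant. Elute with imidazole.

7. Immunoblot the inputs and eluates for Tim44 and Tim23. Express recovered Tim44 relative to recovered Tim23 at each salt concentration, and compare it with the untagged background.

Repeat the series with independently grown cultures, and prepare YPD for all of the large flasks.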